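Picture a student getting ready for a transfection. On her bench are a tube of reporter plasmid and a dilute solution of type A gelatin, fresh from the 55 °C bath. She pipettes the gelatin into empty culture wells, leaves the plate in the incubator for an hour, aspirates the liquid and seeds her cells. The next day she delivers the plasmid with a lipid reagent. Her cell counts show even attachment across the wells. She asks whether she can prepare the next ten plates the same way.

She can. Hot gelatin causes trouble when you mix it with plasmid to assemble nanoparticles. At 55 °C those particles come out much larger and less uniform, so for that job you cool it to about 37 °C first. But notice where her gelatin goes. It coats an empty well, and the DNA arrives a day later, packaged in lipid. No gelatin and DNA complexes are forming while the solution is hot. She should coat, incubate, aspirate and seed as usual, then transfect according to the reagent's instructions.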